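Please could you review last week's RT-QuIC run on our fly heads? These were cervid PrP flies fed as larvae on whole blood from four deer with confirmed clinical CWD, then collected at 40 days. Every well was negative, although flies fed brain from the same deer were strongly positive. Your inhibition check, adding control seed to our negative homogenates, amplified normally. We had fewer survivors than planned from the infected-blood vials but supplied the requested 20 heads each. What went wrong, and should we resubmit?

Most likely nothing failed, but RT-QuIC is the wrong readout for blood-fed flies, so please don't resubmit heads. Infected blood can make PrP flies lose climbing ability and die early without detectable seeding, perhaps because its prions are too scarce or propagate differently. These negatives don't show that the blood is uninfectious.

Your losses may therefore be the real signal, so please send us your survival counts. Similar losses on uninfected blood would instead suggest spoiled food or reduced feeding.

Repeat with infected blood, matched uninfected blood (both diluted 1:100) and buffer, in PrP and driver-matched non-PrP flies. Test climbing weekly in three vials of 15 mated females per group, and record deaths three times weekly. Faster decline with infected blood in PrP flies alone is a presumptive positive, supported by shorter survival. There's no validated cutoff, so confirm independently, for example by bead-enriched RT-QuIC directly on the blood.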